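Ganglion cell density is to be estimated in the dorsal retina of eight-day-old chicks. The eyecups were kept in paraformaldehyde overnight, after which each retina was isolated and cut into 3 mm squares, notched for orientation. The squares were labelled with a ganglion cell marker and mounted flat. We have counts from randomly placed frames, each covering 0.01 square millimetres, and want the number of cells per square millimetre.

Each count arises from the cells lying within a known area, so its expected value is density multiplied by that area. Cutting could spoil a measurement far from the edge if it started spreading depression, the depolarising wave that corners tend to trigger in living chick retina. That is why recordings need rounded pieces that have never folded.

These retinas were fixed before the squares were cut, so no wave could arise. Keep the notched squares. For n frames containing N cells altogether, density is N/(0.01n) cells per square millimetre of mounted tissue.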